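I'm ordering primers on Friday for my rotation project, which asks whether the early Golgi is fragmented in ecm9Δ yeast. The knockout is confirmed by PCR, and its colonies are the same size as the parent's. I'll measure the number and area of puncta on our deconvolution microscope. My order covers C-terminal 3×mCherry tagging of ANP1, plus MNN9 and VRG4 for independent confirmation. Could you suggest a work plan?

Revise the order, because all three genes belong to one pathway. Anp1 and Mnn9 mannosylate proteins, and Vrg4 delivers their GDP-mannose. Despite those healthy colonies, you may never recover ecm9Δ with either enzyme tagged. Both are also reduced in its Golgi, so their puncta could misreport cisternal number and area.

1. Order primers for YOL107W, whose product tolerates C-terminal 3×EGFP in this mutant, and for SEC7. Keep the ANP1 pair for the parent.
2. Transform both strains on the same day, using Sec7-3×mCherry as the positive control. If the candidate alone fails, and only in the knockout, change markers instead of chasing rare colonies.
3. Check Yol107w against Anp1 in the parent, since its cis specificity is unconfirmed, and against late-Golgi Sec7 in both strains.
4. Quantify whole-cell and punctate signal before scoring fragmentation, then test whether restoring ECM9 reverses any change.

This advice rests on a single strain background and a green Yol107w fusion. If you need red, verify that it is tolerated and bright enough.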